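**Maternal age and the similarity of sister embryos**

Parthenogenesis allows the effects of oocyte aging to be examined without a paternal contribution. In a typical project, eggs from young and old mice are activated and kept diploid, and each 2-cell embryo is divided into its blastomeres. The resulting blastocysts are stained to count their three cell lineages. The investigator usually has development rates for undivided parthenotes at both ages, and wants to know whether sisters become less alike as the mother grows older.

The choice of medium can decide whether there are any sisters to compare. KSOM with amino acids supports undivided parthenotes and split fertilized embryos, yet split parthenotes can largely fail in it. Neither group's rate is a safe basis for ordering aged animals, and nearly all blastomeres may survive separation before the trouble appears.

1. Begin with a commercial single-step human IVF medium, such as SAGE 1-Step. G-TL, Global, CSC and GM501 are alternatives, with no established winner.
2. Pilot at least two media at each age, assigning about 25 split parthenotes to each from shared activation batches. Include intact parthenotes and, ideally, split fertilized embryos. If only the split parthenotes fail, try another medium before questioning technique or blaming age.
3. Separate blastomeres within five hours of first cleavage. Culture them singly in 75 µL in round-bottomed 96-well plates for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
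4. Tabulate pairs yielding two, one or no blastocysts. Choose one medium for both ages, and call the two-blastocyst fraction q.
5. For N analyzable pairs per age, collect N/(a × s × q × r) oocytes, using a lower confidence bound for q. The factor a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, and r is pair recovery through imaging.
6. Count NANOG-positive epiblast, SOX17-positive primitive endoderm and CDX2-positive trophectoderm. Divide the higher sister's count by the lower for each lineage. Ratios around two for epiblast and near one for trophectoderm are ordinary. Small counts inflate ratios, so compare them with random binomial partitioning and report zeros separately.

The failure is known from one laboratory using B6C3F1 oocytes, homemade medium and atmospheric oxygen, and its cause is unknown. Commercial KSOM(aa), low oxygen, microdrops and other strains remain untested, so the local pilot must set the numbers.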